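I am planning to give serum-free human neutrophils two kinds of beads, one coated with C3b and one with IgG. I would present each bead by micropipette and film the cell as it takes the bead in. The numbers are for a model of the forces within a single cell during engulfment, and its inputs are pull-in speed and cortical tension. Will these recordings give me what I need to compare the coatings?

When would the pipette mislead me? It would if I read similar mechanics as similar uptake efficiency. These coatings can give much the same speed and tension by pipette, while in suspension a larger share of bound C3b beads stays outside. To learn that share, I would need suspension samples with and without an external quencher.

But my model describes an engulfment already under way, and how often a bound bead gets inside never enters it. Both inputs are exactly what the pipette measures. I will book the rig and record speed and tension for each coating as planned.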